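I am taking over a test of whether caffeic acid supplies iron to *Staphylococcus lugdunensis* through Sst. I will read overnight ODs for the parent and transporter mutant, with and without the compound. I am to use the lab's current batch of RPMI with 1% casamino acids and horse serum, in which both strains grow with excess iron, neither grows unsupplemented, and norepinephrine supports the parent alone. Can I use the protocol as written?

Casamino acid medium misleads when the parent gets iron through Sst without added ligand, as it does in serum-free RPMI. In my batch, though, the parent cannot grow unsupplemented, so there is no background growth to hide or imitate a response. I can keep the medium as it is. I will inoculate washed cells in replicate, include the usual controls, and subtract each strain's OD without caffeic acid from its OD with it. If only the parent gains, I will report that caffeic acid supplies iron through Sst.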